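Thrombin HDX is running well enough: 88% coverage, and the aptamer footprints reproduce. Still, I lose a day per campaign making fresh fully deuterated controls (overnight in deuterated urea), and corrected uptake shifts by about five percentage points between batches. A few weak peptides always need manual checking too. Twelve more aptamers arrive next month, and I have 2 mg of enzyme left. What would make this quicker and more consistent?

Stop making a fresh control for each campaign. Back-exchange is essentially the same for free and bound thrombin run side by side, so you can compare aptamers using uncorrected differences. For absolute uptake, make one fully deuterated batch from about 100 µg, flash-freeze single-use quenched aliquots, and store them at −80 °C.

I would also drop the overnight incubation. Thrombin can digest itself while partly unfolded, and urea can carbamylate it, so either could contribute to the drift. Instead, heat it in 6 M guanidine hydrochloride with 10 mM TCEP at 90 °C for five minutes. Cool, dilute into labeling buffer at your usual D2O fraction, hold at 50 °C for ten minutes, then chill and quench. Try a small portion first, checking that recovery is good and that 30 minutes gives no more uptake.

Even guanidine may not stop a protease immediately, so run that trial with and without the inhibitor PPACK, added before the denaturant. If it rescues peptides containing Arg or Lys, where thrombin cuts, use inhibited enzyme for the batch. Freeze some uninhibited control too, since PPACK binds covalently and hides the catalytic Ser and His peptides.

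If heating loses material, collect a pepsin digest, dry it, and deuterate the peptides, accepting slightly different back-exchange. If aliquots from one batch still drift by five points, check quench pH, temperature and LC timing.

For the twelve aptamers, run three or four per session against a shared free thrombin set, using your three most informative time points in triplicate. Include a known aptamer at one time point and a frozen control each session. Keep sodium and potassium constant, since they affect thrombin conformation and aptamer folding. That comes to about 160 injections, or roughly 0.3 mg at 50 pmol each, so you have enough even if dead volumes double it.

Finally, fix your peptide list, charge states and retention windows, and drop weak peptides wherever stronger ones cover the same residues. Save manual checking for those that uniquely cover an exosite.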